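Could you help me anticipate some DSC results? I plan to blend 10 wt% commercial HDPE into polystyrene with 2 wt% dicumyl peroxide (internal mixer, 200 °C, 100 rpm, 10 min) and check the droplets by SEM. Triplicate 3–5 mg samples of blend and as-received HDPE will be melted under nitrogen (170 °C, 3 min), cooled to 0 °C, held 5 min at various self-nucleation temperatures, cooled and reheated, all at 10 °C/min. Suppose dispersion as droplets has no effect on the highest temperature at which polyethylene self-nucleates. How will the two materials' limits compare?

The comparison assumes that the polyethylene survives blending unchanged. Heat and shear alone should do little to stabilized HDPE in ten minutes, but dicumyl peroxide has a half-life of roughly 15–30 seconds at 200 °C and will decompose completely. At 2 wt%, it supplies about 0.15 mol of radicals per kilogram, against roughly 0.05–0.1 mol of chains per kilogram of typical HDPE. Polystyrene reacts comparatively sluggishly, so even allowing for partitioning and wasted radicals, substantial polyethylene branching and crosslinking are likely. SEM would not reveal this, and melting at 170 °C cannot undo it.

Crosslinks are excluded from crystals, giving thinner lamellae and lowering the melting range by roughly 3–10 °C. Linear HDPE has very little melt memory, so its self-nucleation limit lies close to the end of melting. A network can preserve memory somewhat further above its own melting range, which could offset part of the drop.

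The limits should therefore differ even without a droplet effect, with the blend's most likely a few degrees lower because of peroxide modification. The exact shift needs measurement. Use bulk HDPE processed with peroxide to a similar melting point as the reference, include a peroxide-free blend, and compare each limit with that sample's own melting endpoint.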